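Supplying more of what a system already has reveals little about how much it matters. Immune cells fed one of the body's own proteins may excite a matching T cell scarcely more than unfed cells do. They probably make and display that protein themselves, so real recognition can be scored as failure.

Engineered bacteria offer a second example. When yeast extract is used to help them grow on acetate, they also turn the extract into product, and omitting acetate changes little. A defined medium makes its contribution clearer. In each case, the blank appears to have a supply of its own.

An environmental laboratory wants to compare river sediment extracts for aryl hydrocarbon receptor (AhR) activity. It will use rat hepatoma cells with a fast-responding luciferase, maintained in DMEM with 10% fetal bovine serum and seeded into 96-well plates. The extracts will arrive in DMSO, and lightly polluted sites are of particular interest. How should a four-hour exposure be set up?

Small inputs are to be detected in cells kept in a rich nutrient mixture. Any equivalent input from that mixture will raise the blank and obscure the smallest samples first. Vehicle wells here match the unfed immune cells, and medium matches the yeast extract, included for the cells' health but able to generate the measured output. Lightly polluted sites could be declared clean. As with the bacteria, the suspected source is external and can be replaced.

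DMEM can drive human HepG2 reporters to 200–300 times their level in phosphate-buffered saline (PBS). Darkness does not prevent this, and suppression by bovine serum is unreliable. To learn whether the rat line behaves similarly, compare vehicle in medium, PBS and pure adult human serum over several days, adding the antagonist CH-223191 at 10 µM to half the wells. Provided that PBS gives a quiet baseline and the cells stay attached, rinse and expose in warm calcium- and magnesium-free PBS with matched DMSO. Repeat the decisive site comparisons in human serum, where their order may change.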